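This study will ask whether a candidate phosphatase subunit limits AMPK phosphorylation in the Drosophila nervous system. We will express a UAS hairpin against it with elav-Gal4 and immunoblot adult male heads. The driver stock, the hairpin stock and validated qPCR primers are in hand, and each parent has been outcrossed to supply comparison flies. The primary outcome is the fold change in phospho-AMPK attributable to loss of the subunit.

A quick comparison with the outcrossed parents would credit the subunit with any effect of hairpin expression itself. Even a targetless hairpin, driven in neurons, can roughly double or triple head phospho-AMPK. Neither verified knockdown nor a second hairpin separates these explanations.

**Reference group.** The baseline will be elav-Gal4 driving a luciferase hairpin, matched for background, vector, hairpin type and insertion site. Three driven hairpins against unrelated genes will estimate variation between lines. Both parental controls will be retained.

**Measurement.** All genotypes will be reared together and share gels probed for phospho-AMPK, total AMPK and a loading control.

**Primary contrast.** We will test normalized knockdown signal divided by luciferase-hairpin signal and report its confidence interval. We will also report luciferase-hairpin signal divided by driver-only signal, because the artifact's expected size rests on limited evidence.

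**Decision rule.** Only an increase clearly beyond the control hairpins will be treated as suggesting specificity, subject to confirmation by tissue-specific CRISPR. A value among them will leave a role unsupported but not excluded.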